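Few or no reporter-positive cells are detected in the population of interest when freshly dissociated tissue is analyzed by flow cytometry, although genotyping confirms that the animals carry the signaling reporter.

Most often, the signal or the cells carrying it are lost during preparation, or the reporter is too dim to resolve. The quickest test is to stain sections of promptly fixed tissue for the reporter protein, a population marker and an endogenous pathway target. Reporter-positive cells in that population point to the first two causes below.

1. Dissociation loses the cells or their signal. Fragile cells die, embedded cells stay on the strainer, and destabilized reporters decay. Inspect the undigested material, shorten the digest or try cold-active protease, and run cells promptly, chilled and unfixed. Confirm that your gating epitopes survive the enzymes.
2. The cytometry misses them. Check the laser and filter with known positive cells, gate against identically processed reporter-negative tissue, and plot the reporter against an empty channel to separate autofluorescence. Backgate any positives in case scatter gates exclude them.
3. The pathway is inactive. If the endogenous target is also absent, choose an age or stimulus with known activity.
4. The reporter is silenced or insensitive, which genotyping cannot reveal. Culture cells overnight with an agonist. If endogenous targets rise without the reporter, try another breeding branch or reporter line. Even an inducible reporter may miss weak basal activity, so judge that from endogenous targets.

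If these checks pass and the pathway drives differentiation, activated cells may be leaving your gate. Look for positives among their immediate progeny, though proving this takes fate tracing.

Include a known positive tissue from the same animal next time. If flow still fails, quantify on sections, or sort the population and measure target genes by qPCR.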